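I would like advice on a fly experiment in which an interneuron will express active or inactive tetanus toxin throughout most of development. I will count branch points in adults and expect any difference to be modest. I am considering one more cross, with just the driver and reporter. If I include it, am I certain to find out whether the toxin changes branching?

Most people would first score more flies from the two toxin lines. That narrows the confidence interval, but it cannot reveal a change that both lines share. If the control shifts in the same direction as the treatment, the measured effect shrinks at any sample size.

Such a shift is a possibility. One inactive stock can slightly alter branching in the fly's CSD interneuron after prolonged expression, though the evidence is slim and the cause unknown. For other neurons or stocks, it is only a risk to check.

No, the extra cross does not guarantee an answer. It supplies the missing baseline, but noisy counts can still leave a modest effect unresolved, and it won't explain any shift you find. It is still the right design, and I would run it as follows.

1. Write down the smallest change that would matter, and choose a sample size that can resolve it.
2. Rear reporter-only, inactive-toxin and active-toxin flies together, using the same driver and reporter.
3. Score singly labeled neurons blind. Keep dendritic and terminal branch points apart, as active toxin can push them in opposite directions.
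4. Compare each toxin line with reporter-only flies and with the other line, giving confidence intervals.
5. If the interval for inactive versus reporter-only excludes every shift that matters, the inactive control can serve alone for that neuron, driver and readout. Otherwise, retain both.
6. If the control does shift, examine reporter brightness, a backcrossed stock and an unrelated transgene before suspecting leftover toxin activity. Do not apply a correction.
7. Before attributing an active-toxin phenotype to lost neural activity, also silence the cell with UAS-EGFP-Kir2.1 and see whether the phenotype recurs.

Make the extra cross, and claim no meaningful change only if the interval for active versus reporter-only excludes your threshold in both directions.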